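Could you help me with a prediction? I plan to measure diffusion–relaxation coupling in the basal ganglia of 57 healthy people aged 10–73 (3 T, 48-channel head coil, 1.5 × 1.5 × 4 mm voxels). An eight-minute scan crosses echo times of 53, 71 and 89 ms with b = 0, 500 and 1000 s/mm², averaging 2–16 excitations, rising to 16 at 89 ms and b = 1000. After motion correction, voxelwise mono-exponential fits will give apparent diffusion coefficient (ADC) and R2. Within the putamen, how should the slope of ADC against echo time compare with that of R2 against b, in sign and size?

I'll begin with what the two slopes measure. ADC is minus the derivative of log signal with respect to b, and R2 is minus its derivative with respect to echo time. Differentiating each by the other variable gives the same mixed derivative. If I write ln S = constant − R2·TE − ADC·b − k·b·TE, both slopes are k. On this complete three-by-three grid, unweighted log-linear fits give exactly the same number, while weighted or nonlinear fits can differ a little.

Could the noise floor interfere? Taking a putamen T2 of roughly 55 ms and an ADC of 0.7 × 10⁻³ mm²/s, I find that the weakest image retains about a quarter of the strongest image's signal. With 9 µl voxels and this coil, a rough single-excitation signal-to-noise ratio of 30–40 would fall to 8–10. That implies a magnitude bias under about 1% with a good coil combination. Sixteen averages reduce the scatter, though magnitude averaging leaves the bias. It could shift ADC by around 1% across the echo times, which matters for very weak coupling, especially in older, iron-rich putamina, but wouldn't explain a change of several percent. It would also enter both slopes equally, so it cannot overturn the comparison.

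The shared sign depends on the tissue. Longer echoes favouring freely diffusing, long-T2 water would make it positive, whereas internal gradients around iron tend to make it negative. I lean negative in the adult putamen, with less confidence in children.

I expect the two slopes to have the same sign and essentially the same size once the units match. For example, an ADC slope of −1 × 10⁻⁶ mm²/s per millisecond corresponds to R2 falling by 1 s⁻¹ between b = 0 and 1000. Their agreement is built into the mathematics, so I would report them as one coupling coefficient.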